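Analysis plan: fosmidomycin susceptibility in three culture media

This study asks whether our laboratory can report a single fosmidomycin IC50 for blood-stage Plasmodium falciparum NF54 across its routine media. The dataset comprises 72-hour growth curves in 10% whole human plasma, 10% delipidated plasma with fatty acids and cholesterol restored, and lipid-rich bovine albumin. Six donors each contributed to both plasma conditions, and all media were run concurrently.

These curves arise from inhibited isoprenoid synthesis partly offset by salvage. Even 10% plasma provides protective lipid, probably geranylgeraniol, so media will not be pooled, however similar their untreated growth. We will compute R = IC50(whole)/IC50(delipidated) within donors and report exp(mean ln R), with a confidence interval calculated on the log scale. We anticipate roughly three, a lightly supported expectation that this interval will test. Albumin results will be reported separately. Neither albumin nor delipidated cultures will represent zero salvage, because both appear to retain usable prenols.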